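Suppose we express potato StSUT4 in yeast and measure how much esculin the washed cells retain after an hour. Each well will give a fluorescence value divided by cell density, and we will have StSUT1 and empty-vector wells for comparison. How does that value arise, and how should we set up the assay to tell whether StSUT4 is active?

A reading is background plus transported dye, with uptake following v/Vmax = S/(Km + S) at esculin concentration S. Assume StSUT4's Km for esculin lies far above 1 mM, which is likely but unproven. Then v ≈ Vmax × S/Km, so the usual 1 mM can give background-level readings even while high-affinity StSUT1 succeeds. Raising S raises uptake.

Start at 8 mM and pH 5. Because laboratories' results vary, compare 1 and 8 mM once, each with matched empty vector and 20 mM sucrose competition. Adopt the lowest concentration giving sucrose-sensitive uptake above background.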